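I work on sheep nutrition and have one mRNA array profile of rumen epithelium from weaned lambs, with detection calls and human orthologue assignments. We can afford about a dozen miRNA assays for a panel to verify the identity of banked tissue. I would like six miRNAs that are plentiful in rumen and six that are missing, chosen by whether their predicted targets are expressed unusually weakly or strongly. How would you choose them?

Choose only the positive markers from this array, and find the negative ones by measuring miRNAs directly. Weakly expressed targets suggest a plentiful miRNA, but miRNAs with strongly expressed targets are not detectably scarcer than those whose targets look ordinary. Many in the ordinary group are probably already too rare to repress, leaving little for further scarcity to change. High target sets also tend toward long, GC-poor 3′UTRs, so gene properties may explain their position, although that is unproven.

Here is how I would proceed.

1. Retain the genes called present and take logs of their signals.
2. Attach conserved TargetScan predictions through your orthologues. Merge miRNAs sharing a seed, and keep families with over 50 expressed targets.
3. Pool all expressed predicted targets to form the background.
4. Test each family for lower expression with one-sided Wilcoxon rank sum and Welch tests.
5. Divide its number of targets below the background median by the number above.
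6. Give one vote for each test with p < 0.1, and one for a top ratio, taking about as many top ratios as pass a test. Shortlist families with at least two votes.
7. Label the rest "no repression detected", however high their targets sit.
8. Repeat with random target sets and an independent rumen profile. Compare UTR length and GC content among lowered, unshifted and raised sets.
9. Assay candidates by RT-PCR, including some raised and unshifted families. Compare each shifted group with the unshifted one, because lowered families alone can create an overall correlation.

Expect false leads and missed miRNAs, and remember that a family hit does not identify the member responsible. The approach rests on mouse and human tissue, so your assays must check that it transfers to sheep. For negative markers, try miRNAs typical of the tissues you might confuse with rumen, and confirm their absence yourself.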